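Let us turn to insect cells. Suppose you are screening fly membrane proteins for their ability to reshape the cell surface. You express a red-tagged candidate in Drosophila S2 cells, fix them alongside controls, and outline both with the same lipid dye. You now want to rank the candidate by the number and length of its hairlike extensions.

A good candidate could look weak, because dyes such as DiI-C18 can leave thin induced tubules unfilled, shortchanging mainly the cells that make them. That evidence comes from one protein, so check your dye against the tag. Better still, trace the tag itself, with an identically tagged surface protein that makes no tubules as your control. With red constructs, you can also try NBD-C6-sphingomyelin, which labels tips better. And since fixation can erase or shorten extensions, compare tag counts and lengths before and after fixing both groups. If either drops, measure live.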